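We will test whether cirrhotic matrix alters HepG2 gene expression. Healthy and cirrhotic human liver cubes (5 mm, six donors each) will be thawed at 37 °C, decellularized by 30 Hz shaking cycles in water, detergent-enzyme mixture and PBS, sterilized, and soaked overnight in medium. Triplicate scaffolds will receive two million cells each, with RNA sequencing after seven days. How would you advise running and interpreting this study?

Decellularization works because cells are far more fragile than the matrix around them. Water bursts them, detergents dissolve their membranes, and shaking speeds exchange through a small cube. Could that treatment also erase the cirrhotic character? It would have to remove or dismantle the fibrous septa, which consist largely of insoluble, heavily cross-linked collagen that resists detergents and ordinary decellularization enzymes. Some glycosaminoglycans and bound growth factors will wash out of both groups, but the large differences in collagen content and nodular architecture should survive.

I would therefore run the study as planned. Confirm cell removal and retained structure with routine residual DNA measurements and collagen staining, process healthy and cirrhotic cubes together, and seed from one HepG2 passage. Record viability and RNA yield on day seven, and balance the groups across sequencing batches. Combine the triplicates within each donor, analyze six against six, and control the false discovery rate. Differences that are consistent across donors can be read as HepG2 responses to cirrhotic matrix, including its composition, stiffness and architecture.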